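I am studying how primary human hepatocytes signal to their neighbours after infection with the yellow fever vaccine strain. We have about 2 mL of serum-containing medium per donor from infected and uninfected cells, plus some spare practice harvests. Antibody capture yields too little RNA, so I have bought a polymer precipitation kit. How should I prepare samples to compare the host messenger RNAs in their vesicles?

The polymer will bring down yellow fever particles along with vesicles. Deleting viral reads later cannot restore sequencing depth or identify host RNA that travelled with virions. Instead, exploit the greater heat sensitivity of flavivirus particles to expose their RNA to digestion.

Clarify each harvest at 5,000 × g for an hour at 4°C. Put in RNase A at 1 U/mL, omit detergent, and only then incubate for an hour at 56°C. Both treatments matter, because RNase cannot enter intact virions and heating by itself leaves some viral RNA. Remove denatured protein at 3,000 × g for 15 minutes at 4°C, precipitate the supernatant, and lyse the well-drained pellet in strong denaturant. Process uninfected medium the same way.

Support for this approach comes from West Nile virus, so first divide your practice harvests into untreated, heated, and heated-plus-RNase portions. Plaque assay and viral RT-PCR should both be positive for untreated pellets and negative after full treatment. Confirm vesicle survival by electron microscopy, marker blots and RNA staining, and maintain containment until inactivation is verified.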